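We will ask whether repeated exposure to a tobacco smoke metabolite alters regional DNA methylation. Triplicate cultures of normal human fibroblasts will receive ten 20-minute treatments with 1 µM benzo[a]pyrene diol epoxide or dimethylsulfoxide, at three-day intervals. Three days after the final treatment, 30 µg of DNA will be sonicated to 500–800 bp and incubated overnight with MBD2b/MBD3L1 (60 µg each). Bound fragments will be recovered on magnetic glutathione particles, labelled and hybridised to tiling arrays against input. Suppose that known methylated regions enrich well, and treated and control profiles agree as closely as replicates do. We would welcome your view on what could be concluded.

My first thought is that the diol epoxide does more than provoke the cells. It leaves bulky guanine adducts, favouring methylated CpGs, exactly where the capture proteins bind. Could that hide a gain in methylation? It would need to disable a substantial share of the binding sites on a fragment. Even a generous rough estimate of one adduct per ten thousand bases leaves most 500–800 bp fragments untouched, and these repair-competent cells have three days to clear the last dose. A methylated fragment also usually offers several other CpGs to bind. The same scarcity makes interference with labelling or hybridisation minor. For adducts to produce matching profiles, their effect would also have to cancel real gains region by region, which I find implausible.

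Then I consider the dull ingredients. Dimethylsulfoxide can influence cell state, but brief exposures at ordinary vehicle concentrations should do little, and both groups receive it. Water hydrolyses the epoxide within minutes, although this is the normal way to deliver it, and freshly diluted compound reacts with cells within that window. Sonication leaves methyl groups intact, and any nonspecific sticking to the glutathione particles is shared and evidently too small to obscure known methylated regions.

Finally, the capture proteins favour CpG-dense DNA and average over fragments and cells. That would miss isolated CpG changes or changes in rare cells, but it suits a question about regional methylation.

I would conclude that this regimen produced no detectable regional methylation change in these fibroblasts three days after the last dose, across the regions tiled and at the sensitivity set by replicate variation. That is a sound negative result. It does not extend to single sites, rare clones, airway epithelium or years of smoking.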